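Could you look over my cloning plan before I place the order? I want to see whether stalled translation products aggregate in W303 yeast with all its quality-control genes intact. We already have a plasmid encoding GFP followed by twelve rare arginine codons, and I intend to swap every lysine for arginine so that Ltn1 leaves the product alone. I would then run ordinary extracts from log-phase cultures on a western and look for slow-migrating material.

Change the carrier before ordering. Losing lysines allows CAT tails, Rqc2's alanine-threonine extensions, to be added, but lysine-free GFP accumulates poorly. Your design could show tails without any visible aggregates.

Order an HA-tagged Protein A ZZ domain with every lysine changed to arginine, followed by a hammerhead ribozyme and in-frame GFP, without an intervening stop. Keep that pairing, since the separate contributions of carrier and stall are unknown. First check that versions with and without lysines, stopped before the ribozyme, accumulate similarly. Then blot gently cleared extracts, including the stacking gel.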